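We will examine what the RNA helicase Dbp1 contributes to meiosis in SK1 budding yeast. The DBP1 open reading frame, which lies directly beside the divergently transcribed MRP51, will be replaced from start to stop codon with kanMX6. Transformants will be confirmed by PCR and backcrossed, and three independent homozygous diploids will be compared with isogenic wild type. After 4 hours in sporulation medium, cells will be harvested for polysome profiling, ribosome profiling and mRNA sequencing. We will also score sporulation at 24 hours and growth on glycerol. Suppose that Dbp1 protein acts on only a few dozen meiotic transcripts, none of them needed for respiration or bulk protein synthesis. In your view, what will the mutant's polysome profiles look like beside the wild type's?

Replacing an open reading frame with kanMX6 both removes a protein and installs a strong promoter. The cassette's TEF promoter can also drive transcription outward, opposite to the marker. Here that activity sits directly beside the promoter of the divergent MRP51 gene, where it can interfere with normal initiation and produce transcripts with long, poorly translated leaders.

MRP51 encodes a mitochondrial ribosomal protein needed for respiration. Sporulation medium supplies acetate, a non-fermentable carbon source, so meiotic cells depend on respiration to power cytoplasmic translation. Backcrossing will not remove an effect caused by the cassette itself, and all three independent diploids will share it.

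Losing Dbp1's action on a few dozen transcripts should leave bulk profiles almost unchanged. Nevertheless, I expect this mutant to show reduced polysomes and a larger 80S peak relative to them, because of Mrp51 deficiency. Poor growth on glycerol and delayed or reduced sporulation would probably accompany this. The severity depends on how far Mrp51 falls, and the defect could easily be mistaken for a global role of Dbp1.

Inspect MRP51 for extended transcripts and reduced ribosome footprints, since its total mRNA level could be misleading. Test whether ectopic MRP51 rescues the defect while ectopic DBP1 does not. For the main experiment, use a markerless early stop or frameshift in DBP1, which should give profiles close to wild type.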